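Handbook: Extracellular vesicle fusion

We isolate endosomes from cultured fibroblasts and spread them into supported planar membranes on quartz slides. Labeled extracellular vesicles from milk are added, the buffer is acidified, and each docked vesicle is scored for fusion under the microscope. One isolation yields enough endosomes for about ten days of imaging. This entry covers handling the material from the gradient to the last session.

1. Keep the endosomes at 4 °C, labeled "Do not freeze." After storage at −80 °C, they can form malformed membranes that dock particles without supporting fusion.
2. Make membranes as needed and finish within two weeks, allowing for roughly a quarter less fusion by then.
3. Check smoothness and the fraction of docked control vesicles that fuse, first with fresh material and then every session. Docking alone hides the damage. These checks also test whether the storage guidance, which rests on limited Lassa pseudovirion evidence, holds for our vesicles.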